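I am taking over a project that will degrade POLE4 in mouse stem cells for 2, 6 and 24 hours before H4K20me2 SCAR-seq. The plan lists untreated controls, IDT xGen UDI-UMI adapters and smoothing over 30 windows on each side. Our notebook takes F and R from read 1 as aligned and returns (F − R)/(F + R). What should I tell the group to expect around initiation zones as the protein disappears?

There are two predictions here, a size and a direction, and only the direction relies on knowing how reads relate to the original molecules. When that relation is backwards, a flat baseline remains flat and a growing effect still grows. The usual signs of a good experiment are all present while the curve points the wrong way.

Our untreated cells should be nearly symmetric, so they cannot warn me. POLE4 loss should produce a moderate lagging bias, conventionally positive on the left and negative on the right. If we are sequencing the complement, I will instead see an apparent leading bias, and we might persuade ourselves that acute depletion does the opposite of a knockout.

I should expect that misleading curve from the present notebook, because xGen UDI-UMI libraries are reported to read out the complement of the nascent strand. It is a thinly documented point with no known cause, so it needs checking as well as correcting.

I will replace the formula with (R − F)/(R + F), note the change so that nobody flips it twice, and tell the group to expect positive left and negative right after correction. I will also add MCM2-2A H4K20me2 to the same library batch and analysis. It should show a strong profile in the opposite direction, and if it is mirrored I will fix the sign before interpreting any time point.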